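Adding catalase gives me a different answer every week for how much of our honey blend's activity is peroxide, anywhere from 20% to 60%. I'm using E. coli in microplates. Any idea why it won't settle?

My best bet is that the peroxide itself varies. Glucose oxidase starts making it once honey is diluted, so a solution left for two hours differs from a fresh one. Mix the blend thoroughly, freeze single-use portions of neat honey, and fix the time from dilution to inoculation, along with well volume, lid and shaking, since the enzyme needs oxygen.

Next is the inoculum, because E. coli destroys peroxide and extra cells protect the whole well. Use the same growth phase and broth lot, aiming for 5 × 10^5 CFU/mL, checked by plating.

The catalase may also be fading. Make it fresh, dose by activity (about 1,000 U/mL final is generous), and add it before the honey.

Finally, the calculation may be amplifying noise. One twofold MIC step can turn 0% into 50%, and inhibition at a single concentration swings wildly on the steep part of the curve. Use 1.25-fold steps and report the ratio of IC50s with and without catalase.

To separate these, check your old data for which arm moves. If it's honey alone, suspect peroxide generation or inoculum. If it's the catalase arm, suspect the enzyme. Then run one plate comparing fresh and two-hour-old dilutions, usual and tenfold inoculum, and old and fresh catalase. Include a hydrogen peroxide control every week, which catalase should rescue completely.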